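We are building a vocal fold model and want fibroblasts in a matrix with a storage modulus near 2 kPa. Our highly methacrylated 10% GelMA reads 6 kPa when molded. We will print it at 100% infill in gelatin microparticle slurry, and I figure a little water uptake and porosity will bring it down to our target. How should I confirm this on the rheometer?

Prepare to land well below your target. Small allowances for water and porosity miss most of the softening, probably because slurry particles enter the gel and melt away, however densely you print. Budget for a 15- to 20-fold drop, which puts you around 300–400 Pa or lower.

That is a rough guide drawn from one formulation. Before adding cells, make three separate prints, remove the slurry, and test them beside molded samples at 37 °C, 1% strain and 0.1 rad/s. Adjust the formulation using the printed readings, and measure again after each change.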